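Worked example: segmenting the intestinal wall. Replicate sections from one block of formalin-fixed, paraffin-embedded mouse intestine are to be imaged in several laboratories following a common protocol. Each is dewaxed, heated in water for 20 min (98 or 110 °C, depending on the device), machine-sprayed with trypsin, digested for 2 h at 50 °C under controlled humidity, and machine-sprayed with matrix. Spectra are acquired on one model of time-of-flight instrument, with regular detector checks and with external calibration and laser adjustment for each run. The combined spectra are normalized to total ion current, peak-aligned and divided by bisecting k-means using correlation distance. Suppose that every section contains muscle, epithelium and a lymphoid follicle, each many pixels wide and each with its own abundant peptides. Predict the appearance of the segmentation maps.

Bisecting k-means tends to split along the largest differences in spectral pattern first, so the outcome depends on whether laboratory effects exceed tissue contrast. Retrieval temperature, digestion efficiency and detector response could all leave a site signature. Overall intensity differences will contribute little, because correlation distance ignores uniform scaling. Changes in relative peptide yield remain, but with one block, automated spraying and one instrument model, a rough expectation is tens of percent to twofold for affected peaks. By comparison, abundant muscle actin and myosin peptides, epithelial keratins and the histones of densely packed lymphocytes should differ between compartments by roughly severalfold to tenfold, across many peaks together.

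For site to dominate, a preparation would have to alter most of that pattern, for example through digestion so poor that matrix peaks took over. Both retrieval temperatures are within the usual working range, and two hours of humid digestion should release plenty of abundant peptides even if cleavage is incomplete.

Mass drift could also separate runs by placing one peptide in different bins. However, external calibration should leave errors of roughly tens to a hundred parts per million, or up to about 0.15 Da at m/z 1,500. That is well below the roughly 1 Da spacing of peptide peak clusters and is correctable by alignment.

The maps should therefore follow anatomy, with the same clusters recurring across laboratories: an outer muscle band, an epithelial region following the mucosal folds or villi, and a compact follicle. Any off-tissue pixels will probably separate early, and boundary pixels may be mixed. Deeper splits may reveal laboratory or date effects within a tissue type, but the main segments should correspond to the three tissues in every section.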